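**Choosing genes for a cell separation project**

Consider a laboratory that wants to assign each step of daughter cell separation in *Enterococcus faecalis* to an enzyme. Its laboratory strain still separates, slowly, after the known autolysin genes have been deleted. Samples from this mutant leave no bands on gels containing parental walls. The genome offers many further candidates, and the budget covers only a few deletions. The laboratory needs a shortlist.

A useful shortlist starts from a visible activity, and obtaining one depends chiefly on the substrate. Parental peptidoglycan is probably too well connected to disperse after a minor enzyme cuts it. Walls from another strain may be digested even less readily.

Use instead the poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative of the same strain, which lacks the class A penicillin-binding proteins. Collect cells near OD600 0.3, wash them and autoclave them. Treat half with trichloroacetic acid and rewash. Both halves are needed, because losing wall polymers prevents some digestion reactions and accelerates others. Cast each at 0.2% weight/volume, and load extracts and supernatants. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, then stain with 1% methylene blue in 0.01% potassium hydroxide. Include equivalent parental-cell gels, as the benefit is known for only one enzyme.

If a band appears, analyse the corresponding region of an ordinary gel by mass spectrometry. Shortlist every hydrolase found there, regardless of abundance, and test each by deletion and complementation.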